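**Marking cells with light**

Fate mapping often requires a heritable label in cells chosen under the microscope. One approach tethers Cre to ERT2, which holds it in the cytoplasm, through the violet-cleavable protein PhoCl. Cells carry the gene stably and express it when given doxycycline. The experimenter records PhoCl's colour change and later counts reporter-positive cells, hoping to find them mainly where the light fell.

Domain order matters most. Attaching PhoCl and ERT2 to both ends of Cre seems safest, but such cells may change colour and never recombine, perhaps because release takes two cleavages. Instead, begin the protein with full-length Cre, leave its N-terminus unfused, and follow it with one PhoCl and two tandem ERT2 domains. A single break then discards both tethers.

Retention remains imperfect, so use a low, 24-hour doxycycline pulse and illuminate soon after washout. Because support comes from few systems, confirm that light raises reporter switching above doxycycline alone.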